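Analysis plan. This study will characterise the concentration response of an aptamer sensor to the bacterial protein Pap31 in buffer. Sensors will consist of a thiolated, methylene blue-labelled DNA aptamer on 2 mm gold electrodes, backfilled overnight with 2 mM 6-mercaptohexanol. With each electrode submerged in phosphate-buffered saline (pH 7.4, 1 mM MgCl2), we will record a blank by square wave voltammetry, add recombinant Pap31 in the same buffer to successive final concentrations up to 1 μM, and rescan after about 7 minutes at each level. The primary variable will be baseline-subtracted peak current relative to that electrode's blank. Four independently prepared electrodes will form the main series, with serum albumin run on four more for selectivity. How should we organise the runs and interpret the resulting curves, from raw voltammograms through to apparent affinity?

Pap31 first enters the cell in matching buffer. Because the electrode stays submerged and methylene blue is tethered, added volume changes neither wetted area nor reporter amount, so it should not mimic binding.

Some protein then goes to the walls and sensor. A 2 mm electrode carries roughly 0.1 to 0.3 pmol of aptamer, enough to remove at most about 0.3 nM from 1 mL. Depletion therefore matters only around low nanomolar concentrations, where low-binding vessels also limit wall losses.

Bound protein finally becomes a current change, to which gradual monolayer loss could contribute. Over an hour or so in clean buffer, this is likely to be roughly a few percent, important only if the response is similarly small.

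The plan should give a usable binding curve. Scan each electrode until its blank stabilises, fix the frequency and temperature, and add Pap31 in half-log steps with consistent mixing and cumulative volume corrections. Confirm at one low concentration that the signal settles within seven minutes. Interleave the albumin runs and a timed buffer-only series. Subtract each voltammogram's baseline consistently, calculate S = (I − I0)/I0, and fit S = Smax × C/(Kd + C) for each electrode, reporting the mean and spread of the four fits. A saturating change in either direction, well beyond albumin and buffer responses, supports selective binding. Its midpoint is the apparent Kd of the immobilised aptamer in this buffer. If no plateau emerges by 1 μM, report only a lower bound on Kd.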